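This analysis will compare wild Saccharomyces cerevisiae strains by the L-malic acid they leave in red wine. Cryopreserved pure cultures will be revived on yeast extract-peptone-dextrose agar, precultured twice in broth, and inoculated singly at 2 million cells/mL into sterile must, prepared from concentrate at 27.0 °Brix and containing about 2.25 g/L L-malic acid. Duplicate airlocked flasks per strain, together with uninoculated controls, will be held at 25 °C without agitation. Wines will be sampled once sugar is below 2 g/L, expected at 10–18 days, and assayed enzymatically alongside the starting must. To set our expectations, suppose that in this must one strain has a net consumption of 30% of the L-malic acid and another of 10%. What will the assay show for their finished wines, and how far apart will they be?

The strain consuming 30% should leave about 1.58 g/L L-malic acid and the strain consuming 10% about 2.03 g/L, a gap of 0.45 g/L that an enzymatic assay readily resolves. Malolactic bacteria such as Oenococcus oeni could also remove malate, but they would need to enter the flasks and reach roughly a million cells per mL. Pure cultures, sterile must and airlocks leave little route in, and a stray cell would grow poorly in 10–18 days against a heavy yeast inoculum and ethanol rising toward roughly 16%. The losses can therefore be credited to the yeasts, with the wines 0.45 g/L apart and the uninoculated controls remaining near 2.25 g/L.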